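Automated pollen scoring is meant to report the fraction of grains that are viable, by dividing stained objects in one colour channel by all grains in another. Some varieties carry small stained blobs, probably expelled cytoplasm, which pass for extra viable grains and inflate the result. Software that recognises things by silhouette accepts whatever else casts that silhouette.

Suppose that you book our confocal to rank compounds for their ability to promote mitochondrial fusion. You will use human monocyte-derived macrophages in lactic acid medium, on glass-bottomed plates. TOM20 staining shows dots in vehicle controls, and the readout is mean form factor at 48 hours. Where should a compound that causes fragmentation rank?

Your ranking also rests on silhouettes. Form factor, perimeter²/(4π × area), rewards any departure from a circle, and dots already sit near its minimum of 1. As a blob passes for a grain, a budding mitochondrion can pass for a lengthened one: a circle touching a bud a quarter of its diameter scores about 1.5, as does a rod three times longer than wide. A fragmenting compound could therefore rank near the top.

From a dotted baseline, form factor can rise during fragmentation, probably through budding. Pollen blobs can be filtered out by size, but an attached bud is part of the object that you want to keep. Before naming hits, bring us matched samples for transmission electron microscopy. Measure the greatest diameter of 100–150 profiles per condition across several donors. Longer profiles with continuous tubules support elongation, while smaller ones mean that your apparent hit is consistent with fragmentation.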